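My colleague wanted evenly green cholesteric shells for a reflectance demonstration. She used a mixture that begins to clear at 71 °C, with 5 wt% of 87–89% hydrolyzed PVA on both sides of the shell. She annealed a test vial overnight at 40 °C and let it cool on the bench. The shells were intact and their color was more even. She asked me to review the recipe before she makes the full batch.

Keep the same PVA and scale up with the same anneal. Partially hydrolyzed grades become a liability when shells are heated into the isotropic phase, because they can burst seconds after cooling brings the cholesteric order back. Such a program would call for at least 98% hydrolysis. Her anneal stops about 30 K short of clearing, so the shells stay cholesteric throughout and never make that return. The usual grade, with its greater surface activity, is a sound choice, and annealing without clearing is the right way to get uniform reflection.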